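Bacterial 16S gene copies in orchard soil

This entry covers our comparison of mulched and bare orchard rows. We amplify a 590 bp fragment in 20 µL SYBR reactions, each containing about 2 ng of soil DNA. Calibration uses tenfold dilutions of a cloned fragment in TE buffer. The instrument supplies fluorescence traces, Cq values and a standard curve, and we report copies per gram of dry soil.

Numbers taken straight from the instrument may be severalfold too high. Nearly DNA-free standards can amplify long products less efficiently than soil extracts while still giving an acceptable curve.

1. Add 1 µL of 1 ng/µL non-target DNA per reaction to the whole master mix. This key step gives every well 0.05 ng/µL, whereas supplementing only the standards leaves dilute samples mismatched.
2. Check that this carrier lacks primer sites and leaves blanks negative, since bacterial DNA contamination would be counted.
3. Linearize the plasmid, because circular standards may add bias.
4. Pilot 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and typical soils, because support comes from one laboratory and mixes differ. Higher doses can distort baselines.
5. Load unsubtracted fluorescence into LinRegPCR to expose individual well behaviour. After baseline correction, fit log10 fluorescence over four to six exponential cycles and calculate percent efficiency as 100 × (10^slope − 1).
6. Adopt the lowest dose that makes standards and soils agree, within 70–110%, because calibration assumes equal efficiency.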